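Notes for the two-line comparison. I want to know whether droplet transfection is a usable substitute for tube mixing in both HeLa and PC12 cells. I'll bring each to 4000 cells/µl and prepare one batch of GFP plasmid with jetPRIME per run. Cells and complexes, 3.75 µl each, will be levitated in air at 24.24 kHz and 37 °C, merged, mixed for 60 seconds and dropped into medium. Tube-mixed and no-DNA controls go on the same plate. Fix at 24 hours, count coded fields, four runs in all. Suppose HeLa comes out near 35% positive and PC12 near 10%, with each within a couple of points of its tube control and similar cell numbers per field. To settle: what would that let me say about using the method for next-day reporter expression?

Let's start with what sits in the merged droplet: 15,000 cells in 7.5 µl, about 2.4 mm across. The sound wavelength is about 15 mm, so the droplet fits comfortably at a node. Could anything run out in 60 seconds? We have roughly 1.5 nmol of dissolved oxygen against consumption of roughly 0.05 nmol, so the cells have plenty. Evaporation might take a few percent of the volume in humid air, or around a tenth in dry air. That is a mild, brief osmotic change, and substantial killing would show up as fewer cells than in the tube wells.

Next we set one minute of mixing beside 24 hours in the well. The complexes travel with the cells, so much of the uptake may happen after landing, and the agreement needn't mean that levitation drives delivery. That would matter for a claim about mechanism. Here, though, the tube samples get the same continued exposure, and we are asking whether one complete procedure can replace the other.

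Could a ceiling hide a difference? At 35% and 10% we are far from running out of cells to transfect. Each line may have its own limit on uptake or nuclear entry, but if both methods reach it, both are usable at this dose. PC12 is generally harder to transfect, and its equally low tube result points to the cells and reagent as the cause.

So we can say that droplet mixing is a usable substitute for tube mixing for 24-hour GFP expression in both lines under these conditions, with similar positive fractions and cell recovery. We would report the paired differences for each line, remembering that two points is about a fifth of the PC12 yield but only about 6% of the HeLa yield. The result supports comparable performance, with roughly 35% of HeLa and 10% of PC12 cells expressing by either route.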